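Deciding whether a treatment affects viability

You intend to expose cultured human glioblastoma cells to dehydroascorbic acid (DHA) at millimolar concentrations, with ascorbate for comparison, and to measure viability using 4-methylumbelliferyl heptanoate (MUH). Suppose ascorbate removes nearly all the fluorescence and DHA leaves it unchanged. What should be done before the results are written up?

The usual response is to confirm the steep drop and accept the flat curve, but MUH misses DHA's moderate effect in these cells. At 4 mM and 24 hours, attached protein falls by up to about half with little change in fluorescence.

Directly after reading MUH, wash the same wells twice in cold PBS, fix for 30 minutes at 4 °C in 10% trichloroacetic acid, and stain with sulforhodamine B (SRB). Report each signal as a percentage of untreated. When only SRB declines beyond replicate variation, rest your conclusion on SRB.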